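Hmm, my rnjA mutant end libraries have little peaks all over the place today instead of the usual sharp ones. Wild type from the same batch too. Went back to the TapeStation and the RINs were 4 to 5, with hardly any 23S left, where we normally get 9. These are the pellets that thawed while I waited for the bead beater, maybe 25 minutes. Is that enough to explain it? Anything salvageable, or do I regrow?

Yes, that is enough to explain it, and I would regrow. Thawed pellets give RNases time to work, and RINs of 4 to 5 with little 23S in both strains point to handling. Each break makes a new end, which gives you the scattered peaks. Deeper sequencing or filtering won't reliably separate these from real sites, since the cells' own nucleases probably made many of them.

Any pellets that stayed frozen should be fine. Keep the degraded RNA for practice runs, and use the existing reads only for a rough look at strong, known sites.

For the repeat, I would do the following:

1. Book the bead beater and prepare the bead tubes before taking anything out of the freezer.
2. Harvest at your usual OD into an equal volume of methanol chilled to -20 °C or below, spin cold for about 5 minutes, drain and snap-freeze. If you already have a quench that works, keep it for comparability.
3. Freeze duplicate pellets from every culture, so another mishap costs only an extraction.
4. Hold the pellets on dry ice until the machine is free. Add your phenol or guanidinium lysis reagent directly to the frozen cells and beat immediately, a few tubes at a time.
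5. Beat in bursts of 30 to 45 seconds, with a minute or two on ice between them.
6. Run the TapeStation before making libraries, aiming for a RIN of at least 8 and your usual 23S to 16S ratio. Compare the mutant with its own earlier traces, since losing RNase J1 can affect rRNA maturation.

Extract one spare wild-type pellet first, alongside an aliquot of good RNA taken through the same cleanup. If both look intact, carry on. If the good RNA degrades too, replace the water, buffers and DNase. If only the new extraction is poor, look for a slow harvest or overheating during beating.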